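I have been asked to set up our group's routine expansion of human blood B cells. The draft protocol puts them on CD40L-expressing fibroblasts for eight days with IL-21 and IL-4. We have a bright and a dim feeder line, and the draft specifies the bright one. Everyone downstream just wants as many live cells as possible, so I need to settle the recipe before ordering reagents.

IL-4 is paired with strong CD40L here, although nobody needs IgE. It looks like a harmless survival factor, but alongside IL-21 even 1 ng/mL can lower viability and yield, and high CD40L makes the loss worse. Trimming the dose may therefore not be enough. I will leave it out and start with 10 ng/mL IL-21 alone. The bright line should then be fine.

The evidence for this rests on one pair of feeder clones, so I will check ours:

1. Cross zero versus 1 ng/mL IL-4 with both lines and two feeder densities, randomising replicate wells from several donors.
2. Record viability and absolute live B-cell counts on day eight.
3. Code IL-4 (A) and CD40L expression (B) as −1 and +1, and fit y = b0 + b1·A + b2·B + b12·A·B, adding density terms where supported.

A negative b12 would mean that IL-4 costs more on the bright line. The zero wells matter most, because comparing only positive doses could hide a penalty they all share.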